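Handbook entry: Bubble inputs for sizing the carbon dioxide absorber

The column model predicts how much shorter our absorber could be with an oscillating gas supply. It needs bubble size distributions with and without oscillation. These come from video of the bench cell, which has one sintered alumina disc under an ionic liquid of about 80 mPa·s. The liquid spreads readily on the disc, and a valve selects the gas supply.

1. Start with a clean, dry disc, and tune the oscillator with the cell isolated. Oscillation probably draws liquid into the pores. Later steady bubbles can be roughly 25–45% smaller for half an hour, or possibly until the disc is dried.
2. Once size settles, film every steady baseline before any oscillation. This matters most: alternating supplies would shrink the control bubbles, so the model would undersize the steady column and understate the height saved.
3. Spread those baselines over as long as the oscillatory filming will take, so you can estimate drift.
4. Switch to oscillation, match mean outlet flow for a fair comparison, let size settle and film.
5. Calculate 1 − O/S from the oscillatory and baseline number-mean diameters. Check that S − O clearly exceeds extrapolated drift, then give the model those two distributions. Exclude later steady footage, because the disc has changed.
6. Drain, clean and dry the cell and disc between repeats, confirming that the baseline returns. Evidence for this memory is thin, so check it by filming steady flow afterward as a separate condition.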